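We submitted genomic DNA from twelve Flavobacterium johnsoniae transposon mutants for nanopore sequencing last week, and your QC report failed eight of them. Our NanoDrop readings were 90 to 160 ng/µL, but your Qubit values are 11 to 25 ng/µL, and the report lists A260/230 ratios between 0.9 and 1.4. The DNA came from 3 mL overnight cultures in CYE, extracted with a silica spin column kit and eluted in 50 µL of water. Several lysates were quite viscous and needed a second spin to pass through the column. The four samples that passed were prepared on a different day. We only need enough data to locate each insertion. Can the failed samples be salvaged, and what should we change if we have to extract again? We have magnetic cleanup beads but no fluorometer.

Yes, most should be salvageable. Assuming about 40 µL remains, each tube holds roughly 0.4 to 1 µg of DNA, and locating an insertion needs only about 20-fold coverage, or 120 Mb per mutant. The inflated NanoDrop readings most likely reflect RNA, while the low A260/230 suggests guanidine or polysaccharide carryover. Both fit the viscous lysates and overloaded columns.

Add 1 µL of RNase A (10 mg/mL) to each sample and incubate for 15 minutes at 37 °C. Mix in 0.8 volumes of beads, bind for 10 minutes, and wash twice with fresh 80% ethanol. Air dry for about 30 seconds, without letting the pellet crack, then elute in 15 µL of 10 mM Tris, pH 8, for 10 minutes at 37 °C. Try two samples first, and expect to lose around a third of the DNA.

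You don't need a fluorometer, as we can repeat the Qubit readings. Aim for an A260/230 near 1.8 or higher, though the ratio is unreliable below about 20 ng/µL. A much lower NanoDrop concentration is expected once the RNA is gone. To check yield yourself, run 1 µL on a gel beside a sample that passed.

If a sample stays viscous or its ratio stays low, extract again, because polysaccharide can follow DNA through beads. Use only 1 mL of late exponential culture, wash the pellet in PBS, include RNase A, and digest with proteinase K until clear. Add an extra wash and a dry spin, then elute in 50 µL of warm Tris. If the lysate still clogs the column, split it between two or switch to a CTAB extraction. It is also worth copying anything you did differently on the day that worked.

Please send the transposon sequence with the cleaned samples so we can find the junction reads. For any that still fail, arbitrarily primed PCR and Sanger sequencing will usually locate the insertion from the DNA you already have.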